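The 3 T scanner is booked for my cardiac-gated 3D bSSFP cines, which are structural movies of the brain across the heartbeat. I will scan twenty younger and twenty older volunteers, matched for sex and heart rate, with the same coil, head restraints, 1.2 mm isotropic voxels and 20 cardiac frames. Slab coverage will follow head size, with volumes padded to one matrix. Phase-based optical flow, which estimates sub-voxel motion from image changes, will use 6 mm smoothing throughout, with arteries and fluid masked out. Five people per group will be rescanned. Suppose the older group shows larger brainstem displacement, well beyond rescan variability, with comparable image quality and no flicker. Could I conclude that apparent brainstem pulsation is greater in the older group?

Older brains usually have wider fluid spaces, and fluid is bright on bSSFP, so its pulsation could be mistaken for tissue motion. You are masking fluid and arteries, though, and have stipulated comparable image quality without flicker. That removes the main route by which changing brightness becomes false displacement. Spatial filters can still carry some influence across a mask edge, but the pons is roughly 25 mm across and offers a substantial interior, so this is a limit on absolute accuracy more than a likely source of your difference.

Varying the slab with head size would matter if it changed the physical scale of the analysis. Your voxels stay at 1.2 mm, and padding gives everyone the same matrix without stretching the anatomy. The motion filters therefore cover the same distances, and the 6 mm smoothing always corresponds to five voxels. Smoothing may flatten peaks, but it does so similarly in both groups, and any extra flattening in a slightly smaller, older brainstem would tend to work against your result.

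Timing could bias the comparison if one group's motion were sampled more coarsely. With matched heart rates and 20 frames, both are sampled about every 50 milliseconds at 60 beats per minute. Any extra beat irregularity in older volunteers would tend to blur the peak and reduce measured displacement, so it is also a poor explanation for an increase.

Finally, displacements are only a fraction of a voxel, so noise or head movement could inflate them. The shared restraints and comparable image quality argue against either affecting one group much more, while rescans in both groups measure how much the estimate wanders. With twenty people per group, the standard error of the difference is about a third of the between-person standard deviation, enough to resolve a substantial effect.

Yes, given the result you describe, you could conclude with good confidence that apparent brainstem pulsation is greater in your older group. Go ahead with the scans as planned.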